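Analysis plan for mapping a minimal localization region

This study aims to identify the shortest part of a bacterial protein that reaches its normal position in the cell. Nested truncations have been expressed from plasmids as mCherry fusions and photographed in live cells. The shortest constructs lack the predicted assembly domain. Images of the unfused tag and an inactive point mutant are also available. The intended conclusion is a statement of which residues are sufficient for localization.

Foci arise from the whole fusion, including any contacts between tags. Weak mCherry self-association may substitute for a missing assembly domain, while the free tag and point mutant remain diffuse because neither binds the target. Sufficiency will therefore be judged with tags chosen for their oligomeric state.

The primary comparison will set monomeric superfolder GFP (arginine 206) against two dimerizing derivatives (alanine 206, or tyrosine 149), attached identically to the shortest localizing fragment. Controls will comprise every free tag and the monomerically tagged full-length protein. Only intact fusions at comparable concentrations will be analyzed. The outcome will be cells with foci divided by fluorescent cells, from three cultures of which about 100 cells each are scored.

Localization with the monomer will mean that no added dimerizer is required. Localization confined to both dimerizing variants, with diffuse free tags, will be reported as sufficiency when dimerized and checked by leucine zipper rescue. Foci unique to mCherry will be recorded as an unexplained tag dependence.

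This precaution rests on limited evidence, and the design infers dimerization without measuring it.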